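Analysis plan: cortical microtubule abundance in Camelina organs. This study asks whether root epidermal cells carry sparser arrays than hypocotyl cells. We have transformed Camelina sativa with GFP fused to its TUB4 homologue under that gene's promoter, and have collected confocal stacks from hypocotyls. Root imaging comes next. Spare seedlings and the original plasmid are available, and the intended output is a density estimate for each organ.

A quick count could report few microtubules in roots when the tag has merely failed to enter them. In Arabidopsis, wild-type GFP-TUB4 marks shoot arrays yet stays cytosolic in roots, and substituting alanine for Thr166 gives strong root labelling without reported growth defects. The residue is widely conserved, but the benefit in Camelina needs testing.

1. We will stain both organs with anti-tubulin antibody. Stained filaments in cells with diffuse GFP will indicate poor incorporation.
2. If we see this, we will locate the equivalent of Thr166 by alignment and change it to alanine, retaining the native promoter and N-terminal GFP. We will avoid boosting expression, which harms Arabidopsis seedlings.
3. We will view roots of about ten independent lines beside the unmodified fusion, requiring GFP peaks to coincide with antibody signal.
4. We will exclude lines whose root elongation, skewing or twisting departs from that of untransformed Camelina.
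5. We will calculate density as filaments crossing a transect divided by transect length. If neither fusion labels both organs faithfully, the comparison will use antibody images.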